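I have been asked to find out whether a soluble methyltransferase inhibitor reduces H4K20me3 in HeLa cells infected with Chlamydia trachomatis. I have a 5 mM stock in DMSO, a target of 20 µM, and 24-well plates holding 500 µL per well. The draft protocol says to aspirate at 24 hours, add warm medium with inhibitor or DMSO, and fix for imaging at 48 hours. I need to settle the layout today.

That aspiration step bothers me. New medium at 24 hours blunts late hypermethylation on its own. My DMSO wells would be a fair control, but I would be testing against a weakened phenotype without knowing it.

I will leave the cells in their own medium. Each well needs 500 × 20 / (5,000 − 20), or about 2 µL of stock. I will draw off 100 µL, mix in the stock, put it back, and rock the plate. DMSO wells get identical handling.

Inhibitor, DMSO, untouched, and fresh-medium-only wells, infected and mock, fill one plate in triplicate. With inclusions masked, I will record nuclear intensities and the percentage above twice the matching mock mean.

First I must see hypermethylation in untouched infected wells. Their gap from the fed wells tells me what feeding costs. Their agreement with DMSO wells tells me whether my dosing is harmless, which is plausible but not established. Only then will I compare inhibitor with DMSO, checking inclusion fluorescence in case I have merely slowed the bacteria.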